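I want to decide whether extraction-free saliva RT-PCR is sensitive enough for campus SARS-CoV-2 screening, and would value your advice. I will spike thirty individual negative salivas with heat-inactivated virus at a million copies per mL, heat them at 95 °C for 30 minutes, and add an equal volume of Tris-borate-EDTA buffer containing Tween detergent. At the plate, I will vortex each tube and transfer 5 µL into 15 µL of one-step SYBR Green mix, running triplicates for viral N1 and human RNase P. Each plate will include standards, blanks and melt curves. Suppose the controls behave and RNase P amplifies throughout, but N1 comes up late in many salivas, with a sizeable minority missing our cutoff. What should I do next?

A million copies per mL, diluted twofold and sampled at 5 µL, puts about 2,500 copies in each reaction. That is far above the range where chance sampling causes misses, so we would be losing RNA or failing to amplify it. RNase P offers limited reassurance, since the usual primers also amplify genomic DNA and can succeed when reverse transcription fails.

The buffer seems an unlikely culprit. At ordinary strength it contributes about 0.25 mM EDTA to the reaction, against several millimolar magnesium, and every sample gets the same amount. Primer dimers could compete with N1, but the melt curves should expose them. We need something that varies between donors.

Salivary nucleases do vary, and inactivated virus may have damaged envelopes, so some RNA could disappear between spiking and heating. That remains possible, although the heat should curb further digestion. Heating also removes nothing from the tube. It leaves denatured protein, mucus and cell debris, in amounts that differ widely among people, while releasing viral RNA into the liquid. Vortexing at the plate resuspends those solids just before we pipette, and saliva makes up an eighth of the reaction. They can inhibit the enzymes and disturb the dye signal, while bringing along human DNA that keeps RNase P positive. Clean standards would show none of this. A brief spin should remove much of the debris and leave most free RNA in solution, without the sensitivity cost of dilution, though results differ between labs on whether this improves detection.

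Our next step should be to replace the final vortex with a spin, around two minutes at 3,000 g, and sample the clear supernatant, comparing it with vortexed aliquots of the same salivas. Debris is the likeliest cause, though our confidence is only moderate. As one precaution, we should add known viral RNA to parallel reactions, since normal recovery there alongside late N1 would point to earlier RNA loss. We should hold off rejecting extraction-free screening until that comparison is in.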